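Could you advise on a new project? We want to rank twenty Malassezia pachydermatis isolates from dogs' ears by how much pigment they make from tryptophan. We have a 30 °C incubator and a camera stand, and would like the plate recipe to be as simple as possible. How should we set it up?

Be careful how far you simplify. An organism given its main food can still lack something else, and the shortage gets blamed on biology. Early-weaned mouse pups fed only recovery gel look stressed by maternal separation, but possibly are just malnourished.

On bare plates, your good producers might similarly rank low. That's only a suspicion for your species, but Tween 80 agar does underrate some M. furfur strains at up to 0.5 mg/ml tryptophan. Their pigmentation also depends on carbon and inorganic sulfur.

Start with peptone-free mDixon, at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, including a known M. furfur producer. Retest pale isolates for ten days on glucose, salts and lipid agar containing sulfate. Browning there would show that the first medium was holding them back.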